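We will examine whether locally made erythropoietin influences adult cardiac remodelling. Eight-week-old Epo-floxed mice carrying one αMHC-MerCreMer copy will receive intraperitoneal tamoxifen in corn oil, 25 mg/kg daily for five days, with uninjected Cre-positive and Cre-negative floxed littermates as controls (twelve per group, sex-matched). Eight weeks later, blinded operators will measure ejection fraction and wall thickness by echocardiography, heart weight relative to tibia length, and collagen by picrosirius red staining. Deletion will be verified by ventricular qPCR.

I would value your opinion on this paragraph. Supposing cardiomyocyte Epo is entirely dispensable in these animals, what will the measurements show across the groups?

Let's remove Epo from the picture and see what still separates the groups. Only the injected mice experience tamoxifen, oil and strong nuclear Cre activity. Our uninjected Cre-positive mice cover carrying the transgene, but not activating it.

Could activation leave a lasting mark? MerCreMer with tamoxifen can depress contraction in the first week or two, and high doses can kill myocytes and leave permanent scars. To mislead us, though, the injury must still be measurable at eight weeks. Our 25 mg/kg daily dose is toward the low end, and we are waiting well beyond the usual recovery period of a few weeks. Slight focal fibrosis is possible, but a clear group difference is unlikely. Tamoxifen's own effects on body weight should also have faded, and we are normalizing to tibia length anyway.

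So if cardiomyocyte Epo is dispensable, we expect similar ejection fraction, wall thickness, heart weight to tibia length and collagen in all groups. Genomic qPCR should show deletion in the injected mice, though only partially, because non-myocytes retain the allele. Adding tamoxifen-treated Cre-positive mice without floxed alleles would help us attribute any phenotype that did appear, but their absence doesn't change that prediction.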